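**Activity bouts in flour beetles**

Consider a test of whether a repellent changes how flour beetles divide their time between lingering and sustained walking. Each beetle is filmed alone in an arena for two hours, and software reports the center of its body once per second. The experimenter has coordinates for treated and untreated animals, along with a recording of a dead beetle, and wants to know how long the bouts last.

A quick analysis can report bouts that are far too short. A Gaussian hidden Markov model treats one stumble or tracking jump as decisive evidence of a new state, even on a log scale. Student's t emissions limit that evidence.

Flag reversals (r = 1) wherever successive velocities have a negative dot product, since turning angle is unreliable in slow animals. Calculate speed and acceleration, |v₂−v₁|/Δt, substituting |v₂+v₁|/Δt at reversals. Transform each by asinh(value/noise), taking noise from the dead beetle.

For this feature pair x, give each state a mean μ, a reversal probability p and the emission

pʳ(1−p)¹⁻ʳ |S|^(−1/2) (1+q/5)^(−3.5),

where q = (x−μ)ᵀS⁻¹(x−μ) and S is 0.6 times the covariance.

Split a one-state fit into slower and faster copies. Alternate forward-backward with posterior-weighted moment updates, **sharing one covariance and fixing the switching probability at Δt/τ**. Try τ = 86,400 s, or 300 s for rapid changes. After convergence, release both constraints for one pass.

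Support for this recipe comes from nematodes, so confirm that time-shuffled beetle features yield almost no switching. Report how durations vary with τ.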